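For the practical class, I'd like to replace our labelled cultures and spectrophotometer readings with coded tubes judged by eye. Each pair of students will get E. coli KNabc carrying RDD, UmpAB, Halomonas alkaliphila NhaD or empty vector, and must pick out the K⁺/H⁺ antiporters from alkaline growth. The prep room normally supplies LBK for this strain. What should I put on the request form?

KNabc negatives grow at pH 8.0 with the usual 87 mM KCl, but fail without it, while RDD and UmpAB still grow. Students judging by eye need that contrast, and pH 8.5 could cost them a positive.

I'll request 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, pH 8.0, marked "no KCl or NaCl". Starters will grow without added KCl at pH 7.0 to OD600 1.0. After checking the batch with labelled controls, I'll have students inoculate at 1% and call their tubes after 24 hours at 37 °C.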